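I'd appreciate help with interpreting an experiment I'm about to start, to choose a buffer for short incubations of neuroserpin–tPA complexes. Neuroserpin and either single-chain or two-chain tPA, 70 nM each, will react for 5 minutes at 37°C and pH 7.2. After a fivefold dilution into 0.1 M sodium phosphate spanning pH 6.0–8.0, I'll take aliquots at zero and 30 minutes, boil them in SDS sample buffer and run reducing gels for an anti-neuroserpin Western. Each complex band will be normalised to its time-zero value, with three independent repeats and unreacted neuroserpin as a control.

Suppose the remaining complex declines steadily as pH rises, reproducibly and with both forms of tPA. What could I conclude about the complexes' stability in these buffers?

I'll start with the boiling, because heat does more than denature this complex. Neuroserpin is joined to tPA by an ester bond, which hydrolyses faster in hot alkali, and the phosphate carried over could shift the sample buffer's pH. However, each time-zero aliquot is boiled in the same buffer as its 30-minute partner, so that fractional loss cancels. The same goes for reduction, which removes the A chain from the two-chain complex equally at both times.

Next I wonder about the tubes. At 14 nM or less, with no carrier mentioned, adsorption could remove some complex during the hold. To explain the trend, though, it would have to increase substantially and steadily with pH for both tPA forms. Deacylation is likelier, since these complexes are short-lived and tPA's catalytic histidine becomes more active as it loses its proton. My check would be on the same blot, where hydrolysis yields cleaved neuroserpin and adsorption simply removes signal.

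Then there is the phosphate itself, whose ionic strength rises more than twofold across this range. That might contribute, but it would matter only if I were attributing everything to pH. For choosing among these buffers, it is part of what I want to measure.

I would conclude that both complexes survive 30 minutes better in the more acidic phosphate buffers, most likely because deacylation is slower. I would choose pH 6.0, the best of those tested, and use the fraction remaining there to judge how long an incubation is acceptable.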